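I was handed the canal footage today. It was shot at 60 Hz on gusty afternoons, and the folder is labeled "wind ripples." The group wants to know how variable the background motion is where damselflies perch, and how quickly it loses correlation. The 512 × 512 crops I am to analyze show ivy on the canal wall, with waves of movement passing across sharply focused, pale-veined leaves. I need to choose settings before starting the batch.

I should use standard Kanade-Lucas-Tomasi tracking, with a 31 × 31 window, three pyramid levels and a forward-backward threshold of 0.25 pixels.

Had the crops shown the canal's bare surface, I would have worried about points hopping between similar, changing ripples. I would then have widened the window to roughly 129 pixels, dropped to one level and relaxed the threshold to 8. But these waves pass through ivy. Each leaf is a distinct object with lasting tips and veins, and a huge window would just average away its flutter.

I'll pick minimum-eigenvalue features at the center of each interval, follow them for 32 frames in both directions, and repeat throughout the recordings. Velocity will be the next position minus the current one. Before computing variance and correlations, I'll remove one mean taken across all trajectories, since separate means would produce spurious anticorrelation at long delays.

I'll watch an overlay before launching the batch and log how many tracks finish. Losing the most violently shaken leaves could make my variance somewhat low.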